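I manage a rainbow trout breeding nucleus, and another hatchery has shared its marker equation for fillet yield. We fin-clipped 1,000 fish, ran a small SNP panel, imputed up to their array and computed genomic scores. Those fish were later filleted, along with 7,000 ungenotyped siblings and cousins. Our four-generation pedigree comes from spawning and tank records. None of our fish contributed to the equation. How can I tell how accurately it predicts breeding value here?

Start by finding out how heritable the score is. Fit it with a mean, a pedigree-based animal effect and a residual. Perfect data would give a heritability of one, but stray fish, swapped clips and imputation errors can lower it substantially. Look for those problems if it falls clearly short.

Next, analyze score and fillet yield together by two-trait REML, using all the filleted fish and fixed effects such as harvest batch for yield. Estimate six components: two genetic variances, their covariance, two residual variances and their covariance. You need the last because the same fish were scored and filleted. Your accuracy is the genetic correlation, the genetic covariance over the product of the genetic standard deviations.

Resist declaring the score free of error. Its noise would then enter the genetic variance, scaling the correlation by about the square root of its heritability. Dropping a positive residual covariance works in the opposite direction. As this is theoretical reasoning, refit with those restrictions to see their effect.

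Keep the full model unless the score's residual variance goes to zero, and report heritability and accuracy with standard errors.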